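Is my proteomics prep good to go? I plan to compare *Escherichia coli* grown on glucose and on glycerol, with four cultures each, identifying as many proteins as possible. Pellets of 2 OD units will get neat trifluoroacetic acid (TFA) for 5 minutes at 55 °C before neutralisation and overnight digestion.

Whenever a reagent is applied to intact cells, ask whether it reaches everything it should. Lysozyme used that way in envelope purifications, for example, probably leaves sheltered pieces of wall undigested.

To cost you identifications, the envelope would have to withstand the acid. That may happen in *Staphylococcus aureus*, where TFA gives about 65% fewer peptides than bead-beating even though killing and protein yield seem fine. The evidence that counts is therefore peptide depth in your own species.

For *E. coli*, that is established: under your conditions, TFA rivals bead-beating. Go ahead with 50 µL per pellet, heat as planned, and neutralise with 450 µL of 2 M Tris base.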